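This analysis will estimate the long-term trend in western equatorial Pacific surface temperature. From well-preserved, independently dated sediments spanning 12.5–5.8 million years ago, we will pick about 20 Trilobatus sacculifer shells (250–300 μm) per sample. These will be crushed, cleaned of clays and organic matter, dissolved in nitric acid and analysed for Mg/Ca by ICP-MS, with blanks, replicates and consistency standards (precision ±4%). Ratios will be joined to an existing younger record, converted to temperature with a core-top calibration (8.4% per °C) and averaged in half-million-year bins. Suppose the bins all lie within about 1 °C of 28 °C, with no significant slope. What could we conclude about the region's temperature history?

Let's start with what the calibration was built on. Core-top shells all grew in essentially modern seawater, with a Mg/Ca ratio of about 5.2 mol/mol. Shell Mg/Ca depends on that ratio as well as on temperature, so we are assuming that the ocean's composition has stayed put. That works over the last million years or so, but calcium has a residence time of only about a million years, and seawater Mg/Ca has risen substantially since the Miocene. Our blanks and standards cannot see this, because the shells are being measured correctly.

Now we can size it. As rough values, let's take seawater Mg/Ca as 3.2 at 12.5 million years and 4.2 at 5.8 million years. Shell Mg/Ca scales with the seawater ratio raised to a power, plausibly 0.4–0.7. At 8.4% per degree, our oldest samples would read about 2.5–4 °C too cold and our youngest about 1–2 °C too cold. Our 4% precision is worth only about 0.5 °C, and binning does nothing to a systematic drift. The bias also shrinks towards the present, so it can cancel a real cooling and still give us a smooth join with the younger record.

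We might also worry about dissolution removing magnesium, but with well-preserved shells it is unlikely to produce a trend of comparable size.

So we could not conclude that the region held steady at 28 °C. A flat uncorrected record most likely means that it was warmer and has cooled, from roughly 30–32 °C at 12.5 million years to 29–30 °C at 5.8 million years, and on towards 28 °C in recent times. We should correct both records with an independent seawater Mg/Ca history, propagate the uncertainty in that history and in the exponent, and compare with TEX86 or clumped isotopes. The direction of change is better constrained than its size.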